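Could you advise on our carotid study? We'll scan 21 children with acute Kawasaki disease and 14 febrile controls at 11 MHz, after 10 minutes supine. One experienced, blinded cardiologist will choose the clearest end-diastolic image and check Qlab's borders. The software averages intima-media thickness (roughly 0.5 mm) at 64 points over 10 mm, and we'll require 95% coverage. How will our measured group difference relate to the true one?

The layer you are measuring is only a few ultrasound wavelengths thick, since the wavelength at 11 MHz is about 0.14 mm, so it is natural to wonder whether choosing frames and checking borders by hand adds too much variation. However, locating two distinct interfaces and averaging along 10 mm gives much finer precision than a single caliper placement. End-diastolic selection removes most pulsatile variation, and the coverage requirement excludes poorly traced segments.

For a rough sense of scale, suppose that reading error has a standard deviation of 0.02 mm and true variation between children is 0.05 mm. Together they give about 0.054 mm. With 21 and 14 children, the standard error of the group difference rises from about 0.017 to 0.019 mm, which is a minor cost. Reading error would need to rival the biological spread to matter much, and that is unlikely with an experienced reader and automated edge detection.

Nor should the manual steps favour either group. The same blinded cardiologist applies the same rules to both, so any consistent habit in border placement largely cancels on subtraction, while random error adds scatter without shrinking the expected difference.

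Your measured difference should therefore approximate the true difference between the groups, with no systematic inflation or reduction expected from this procedure. Report it with its 95% confidence interval, which on those assumptions would be roughly ±0.04 mm, set mainly by sample size and variation between children.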